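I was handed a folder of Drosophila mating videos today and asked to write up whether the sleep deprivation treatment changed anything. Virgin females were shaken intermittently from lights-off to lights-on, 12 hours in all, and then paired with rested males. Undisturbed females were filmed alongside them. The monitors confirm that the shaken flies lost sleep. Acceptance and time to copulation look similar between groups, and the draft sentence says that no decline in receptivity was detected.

Do I need another schedule first? With shaken males I would, because their courtship survives a dusk-to-dawn treatment but falls after a later or 16-hour window. Here, though, the females were shaken and their partners slept. On the limited evidence available, receptivity holds up even after 20 hours, so I have no reason to suspect that this window hid a deficit. I'll compare acceptance and latency as usual and report confidence intervals. If those agree with the draft, I'll keep its sentence and specify the hours used.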